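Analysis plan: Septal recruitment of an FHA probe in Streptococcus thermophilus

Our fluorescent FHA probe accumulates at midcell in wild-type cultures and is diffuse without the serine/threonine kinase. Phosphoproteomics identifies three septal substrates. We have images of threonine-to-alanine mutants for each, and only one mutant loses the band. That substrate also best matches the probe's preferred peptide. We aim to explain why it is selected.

Localization reflects binding to whole proteins at their cellular abundance, so a matching peptide cannot alone explain selection. A motif exchange might neither release this substrate nor recruit the probe to another. We will interpret exchanges only after confirming phosphorylation of both chimeras.

The primary analysis will seek a second interface. We will model the probe with all three complete phosphoproteins and select contacts unique to the recruiter, using interfaces and predicted aligned errors. Docking confidence alone may not separate them.

We will then compare four strains, with that contact unaltered, mutated on the substrate, mutated on the probe, or mutated on both. The outcome is septal divided by cytoplasmic fluorescence after background subtraction, summarized per culture. Losses from either side will support the contact only if phosphorylation, probe abundance, and morphology in our medium are preserved. Strains with bright aggregates will be reported as confounded.

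Separately, we will image domains with different peptide preferences. Convergence on this substrate would suggest that it dominates the accessible phosphosites. Both explanations may hold, and neither test measures affinity.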